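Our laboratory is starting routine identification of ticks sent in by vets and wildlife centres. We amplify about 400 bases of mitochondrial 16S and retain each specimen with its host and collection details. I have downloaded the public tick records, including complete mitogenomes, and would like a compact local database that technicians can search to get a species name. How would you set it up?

Names on public sequences are supplied by the submitters, so a match shows only that your tick resembles something given that name. For instance, the 16S region of mitogenome JN248424.2, labelled *Ixodes ricinus*, matches *I. acuminatus*. As your only *I. ricinus* entry, it would misname *I. acuminatus* and could leave true *I. ricinus* unrecognised. No identity threshold prevents this, so spend most of your effort on the first four steps.

1. Write down every species your hosts and region could yield, with synonyms. Note gaps for each marker, since an absent species offers no competing hit.
2. Collect several sequences of independent origin per species, favouring morphologically identified vouchers. Sequence your own where needed.
3. Extract your exact amplicon from every record, mitogenomes included. Align these with your reads and build a bootstrapped maximum-likelihood tree for each marker.
4. Remove, until verified, any reference that clusters with another species or well outside its own.
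5. Among verified records, calculate distance = differing sites / compared sites. Place cutoffs in the gap between within-species and between-species distances.
6. Have technicians compare each query with all records sharing the top hit's name. One perfect match among otherwise distant records puts that record in doubt.
7. Confirm by morphology and COI, which is also mitochondrial but draws on different records. If host or morphology contradicts a hit, examine both the reference and possible contamination. Without agreement, issue a provisional name and keep the tick.
8. Before launch, test the database with known specimens that are not in it.

How often such records occur is not well established, but your tree will help reveal them in your download. An outlier could reflect misidentification, faulty assembly or a real lineage. Hybrids and species sharing mitochondria will need nuclear markers.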